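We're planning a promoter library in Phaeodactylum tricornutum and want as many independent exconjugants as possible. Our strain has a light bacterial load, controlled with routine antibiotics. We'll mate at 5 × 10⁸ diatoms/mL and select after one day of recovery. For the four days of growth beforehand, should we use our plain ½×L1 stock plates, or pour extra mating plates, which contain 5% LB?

With libraries, people usually worry about siblings inflating the count, but your short recovery already limits that.

What catches my attention is that your options end in identical matings after different preparations. Putting living material into the same conditions doesn't necessarily put it into the same state. Retinal physiologists meet this when they return tissue to darkness: its responses to faint flashes can be larger than before, probably because the intervening light has loosened a brake in the circuit.

Your fixed cell density resembles that darkness, an apparent reset that leaves the previous four days unaccounted for. The direction has to come from experience with the diatom, and it is the plain plates that fall short. They give about half the colonies after the usual two-day recovery and will probably cost you independent clones too, so that rare promoters could go missing and seem hard to deliver.

Pour the extra mating plates. Growth with 5% LB gives roughly twice the cells, and about twice the exconjugants from any given number of them. A physiological change is plausible but unproven, and the evidence is limited to one strain, which also carries a few bacteria. Yours therefore needn't deter you. Per litre, use 500 mL L1, 50 mL LB, 450 mL water and 10 g agar. Grow under lights at 18°C, and look for bacterial overgrowth under the microscope before adjusting the density.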